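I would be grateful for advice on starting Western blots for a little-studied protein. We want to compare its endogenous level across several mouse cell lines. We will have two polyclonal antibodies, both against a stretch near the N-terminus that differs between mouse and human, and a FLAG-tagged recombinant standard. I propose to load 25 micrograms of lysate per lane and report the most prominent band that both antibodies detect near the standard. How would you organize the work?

Establish which band depends on your gene before comparing the lines. Two antibodies can share a convincing band near a tagged standard and both be misleading. For Bcnt/Cfdp1, such a signal at about 50 kDa is probably off-target, and the protein appears to run at about 45 kDa. That comes from qualitative blots with one knockdown line, and how widely the pattern holds remains open. These steps work whatever causes extra bands.

1. Obtain or raise an antibody against an unrelated region, ideally a conserved one near the C-terminus. Your present pair covers only one stretch.
2. Deplete the protein in one line and measure its RNA. Do this even for a purchased knockout, which may still make full-length transcript. A partial knockdown can suffice.
3. Run the decisive blot, with 25 micrograms each of control and depleted lysate, using all three antibodies. Confirm loading by total protein stain, because knockdown can disturb many transcripts, housekeeping ones included. Assess each band on its own, with longer exposures for faint ones.
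4. Put untagged recombinant protein beside the lysate. Keep the FLAG version for demonstrating recognition, since this acidic tag retards Cfdp1 beyond what its mass predicts and might shift your protein too.
5. Probe mouse and human extracts together. The conserved-region antibody should find the candidate in both, confirming that it is present, while mouse-specific antibodies should find it only in mouse. Enrich scarce target first, for instance on Phos-tag agarose if it is phosphorylated. An antibody can pass for this band and still show unrelated ones elsewhere.

If no band declines, report the identity as unresolved. If the prominent band holds steady while another declines, regard the prominent one as probably off-target. Carry forward the band that declines with antibodies against both regions while total staining stays level.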